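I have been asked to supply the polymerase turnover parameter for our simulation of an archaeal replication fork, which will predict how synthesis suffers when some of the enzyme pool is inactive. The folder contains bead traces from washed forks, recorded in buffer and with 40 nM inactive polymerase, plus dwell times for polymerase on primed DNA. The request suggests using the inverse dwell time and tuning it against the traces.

The prediction depends on whether inactive molecules evict working ones or merely fill vacancies, so I need two parameters. The dwell times supply neither, since contact with a helicase can stretch seconds of residence into minutes.

I will write run length as L ≈ v/(k₀(c) + k_ex·c), with speed v, mutant concentration c, spontaneous stopping rate k₀ and displacement constant k_ex. I must let k₀ vary, because the mutant might bind and steady the helicase. If I fixed it, any lengthening would give me a negative displacement constant.

Two conditions cannot untangle this, so my first request is for traces with 40 nM active polymerase. If mutant runs are shorter than those, exchange belongs in the model. If both exceed buffer equally, I will provisionally model stabilization and check whether the mutant extends unwinding by helicase alone.

I also need a bulk time course with saturating mutant. Normal elongation that ends near the washed forks' total length would favor filling vacancies. Until we have a titration, I will flag predictions above 40 nM as untested.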